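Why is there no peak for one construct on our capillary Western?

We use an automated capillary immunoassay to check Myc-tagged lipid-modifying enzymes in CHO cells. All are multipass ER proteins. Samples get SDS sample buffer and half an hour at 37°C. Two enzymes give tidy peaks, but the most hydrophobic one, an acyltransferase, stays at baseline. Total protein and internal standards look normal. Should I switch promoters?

Try skipping the warming first. Even 37°C in SDS can hide an especially hydrophobic protein, presumably by aggregating it. That would happen in the tube, before any capillary is involved, and your other peaks cannot exclude it.

Start with new cells, since cooling may not undo the damage. Digest with DNase I, add sample buffer, and hold one half at room temperature and one at 37°C for about 45 minutes. Compare equal loads against similarly handled untagged cells. Evidence is sparse and comes from conventional blots, so check this pair before recloning, and include it in future first runs.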